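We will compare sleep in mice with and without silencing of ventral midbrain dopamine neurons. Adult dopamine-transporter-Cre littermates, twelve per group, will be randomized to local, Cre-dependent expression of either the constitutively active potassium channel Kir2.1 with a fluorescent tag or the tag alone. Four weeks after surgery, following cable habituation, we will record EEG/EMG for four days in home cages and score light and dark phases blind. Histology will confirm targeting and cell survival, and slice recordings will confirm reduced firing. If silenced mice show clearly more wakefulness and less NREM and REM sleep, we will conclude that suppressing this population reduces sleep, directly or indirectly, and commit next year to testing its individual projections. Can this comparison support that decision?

The first thing that could mislead you is a difference between groups other than silencing. Dopamine-transporter-Cre alleles can themselves alter dopamine handling, and surgery, viral expression and tethering can all disturb sleep, but your randomized littermates share all of these. Prolonged Kir2.1 expression could kill neurons or fail to quiet them, and your histology and slice recordings address both possibilities.

Next comes the duration of the manipulation. The channel acts continuously, so circuits will have had weeks to adapt before you record. Compensation could hide an effect, or produce one that differs from acute inhibition. That would matter if you were interpreting a null result or claiming that these neurons normally trigger sleep. Your decision rests on a clear positive result, however, and sleep loss arising through adaptation would still be a consequence of suppressing them.

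These neurons also support movement and feeding, so I would ask whether a motor change could masquerade as wakefulness. Reduced movement would tend to make quiet waking look like sleep, which works against the result you specify. Rigidity or tremor could raise the EMG signal, but your blind scorers also have the EEG, and muscle tone alone would not remove the slow waves of NREM sleep. Altered feeding or motor discomfort might really keep the mice awake, but that falls within your wording of "directly or indirectly." Testing individual projections is a reasonable way to begin separating such routes.

That leaves sampling. Scoring both phases over four days distinguishes lost sleep from sleep shifted to another time of day, and habituation in the home cage limits the influence of novelty. Twelve mice per group gives about 80% power for a difference of 1.2 between-animal standard deviations. You could miss a subtle change, but you only intend to act on a clear one.

None of these concerns undermines the conclusion as you have worded it. The comparison can support your decision, so run it as planned, and proceed to the projections if the silenced mice clearly sleep less.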